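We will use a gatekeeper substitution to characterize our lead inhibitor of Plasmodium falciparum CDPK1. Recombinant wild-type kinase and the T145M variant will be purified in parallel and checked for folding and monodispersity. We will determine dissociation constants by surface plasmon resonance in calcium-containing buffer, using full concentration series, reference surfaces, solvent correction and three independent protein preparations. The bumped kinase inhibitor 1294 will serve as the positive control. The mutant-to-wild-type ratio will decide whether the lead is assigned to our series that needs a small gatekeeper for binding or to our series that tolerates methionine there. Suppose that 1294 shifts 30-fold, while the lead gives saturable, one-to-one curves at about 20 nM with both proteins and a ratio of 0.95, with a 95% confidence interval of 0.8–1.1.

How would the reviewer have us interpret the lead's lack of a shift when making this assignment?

An unchanged dissociation constant is informative only if the assay could have revealed a gatekeeper effect. The 30-fold shift with 1294 shows that it could. It establishes that the methionine obstructs a compound needing the space beside the gatekeeper, in these proteins and on this sensor surface. It also rules out the possibility that both samples are effectively wild type.

I considered whether the matching values could be an artifact. Nonspecific adsorption or a solvent mismatch could look alike with both proteins, but would be unlikely to give saturable, one-to-one curves after referencing and solvent correction. A damaged mutant is hard to reconcile with the folding checks and retained 20 nM binding. That affinity is within the ordinary working range of the method, so there is no evident measurement floor hiding a difference. Nor is this a negative result born of imprecision. Across three independent preparations, the interval of 0.8 to 1.1 leaves room for only about a 10% increase in the dissociation constant.

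The remaining question is whether the assignment depends on anything that was not measured. The data do not locate the binding site, so the lead could occupy the ATP pocket while avoiding the gatekeeper, or could bind elsewhere. Either way it tolerates methionine, which is all that the series definition requires. Similarly, the substitution could alter ATP affinity and thereby change inhibitory potency in an enzyme assay or a parasite. The applicants are classifying by binding, however, and have measured it directly, with calcium present to favor the activated kinase.

I would therefore read the lack of a shift, with high confidence, as evidence that the lead does not need a small gatekeeper to bind CDPK1. It should be assigned to the series that tolerates methionine, and I request no further experiment for that decision.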